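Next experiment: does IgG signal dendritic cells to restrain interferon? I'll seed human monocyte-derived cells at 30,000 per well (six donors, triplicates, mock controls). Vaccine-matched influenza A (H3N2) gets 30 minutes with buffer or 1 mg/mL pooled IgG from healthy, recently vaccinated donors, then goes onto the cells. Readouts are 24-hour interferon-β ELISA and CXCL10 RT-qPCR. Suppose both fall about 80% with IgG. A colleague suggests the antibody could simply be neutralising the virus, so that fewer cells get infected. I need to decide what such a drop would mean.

Both of your readouts report how much viral RNA the cells sense. In monocyte-derived dendritic cells, influenza induces interferon-β mainly through RIG-I, which requires the virus to enter, fuse and make RNA. CXCL10 is largely driven by that interferon and the same sensing pathway, so its fall is not independent evidence of a regulatory signal.

Now suppose IgG sent no signal to the cells at all. Pooled IgG from recently vaccinated donors contains antibodies against the matched haemagglutinin, which block attachment or fusion. At 1 mg/mL, you have roughly a tenfold dilution of serum IgG, and post-vaccination sera commonly neutralise at considerably greater dilutions. Thirty minutes is ample for binding. Neutralisation would need to remove roughly four fifths of the effective stimulus to explain your result, and it could easily remove more. Mock controls would not reveal this.

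Fc receptors might still carry coated virus into the cells, but uptake does not generally restore infection by neutralised virus. These cells also lack the strong TLR7 response that lets plasmacytoid dendritic cells respond well to non-replicating influenza, so that route is unlikely to preserve the stimulus.

Your colleague's explanation is therefore the likeliest one, and an 80% drop would not show that IgG signals to restrain interferon. Measure infection by nucleoprotein staining at about 6 to 8 hours, and compare intact IgG with equimolar F(ab')₂ fragments, checking that they neutralise equally. Equal suppression would point to neutralisation, while extra suppression by intact IgG at matched infection, reversed by Fc receptor blockade, would support signalling. For the most direct test, separate the antibody from the stimulus by giving poly(I:C) to cells on IgG-coated or uncoated wells, with soluble IgG washed away.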